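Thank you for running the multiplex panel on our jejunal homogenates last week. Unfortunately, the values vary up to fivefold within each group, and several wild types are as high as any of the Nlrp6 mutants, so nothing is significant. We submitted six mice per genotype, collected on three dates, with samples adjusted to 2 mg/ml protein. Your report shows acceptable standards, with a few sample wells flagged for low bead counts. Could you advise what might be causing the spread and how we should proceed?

My best bet is variation in sample collection and preparation, since good standards don't rule out problems in tissue lysates. I would check these in order:

1. Collection and degradation. Jejunum is rich in proteases, and a Peyer's patch or a shift in sampling position can change cytokine levels considerably. Plot the values by collection date, cage and dissection order. Next time, collect both genotypes together at the same time of day, take a patch-free segment at a fixed distance from the pylorus, flush with cold PBS and snap freeze immediately. Homogenize cold with protease inhibitors.

2. Debris and matrix interference. Mucus and fat clump beads, which would explain the low counts. Exclude readings below about 35 beads and see whether the spread shrinks. If the same mice are high for every analyte, suspect matrix or protein normalization. Spin at 12,000 g or more for ten minutes at 4°C, transfer the supernatant without the fat, spin again and remeasure protein.

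3. Readings near the detection limit. Small fluorescence differences become large concentration differences at the bottom of the curve. Analytes below the lowest reliable standard need a more sensitive assay.

4. Real variation between mice. Microbiota and cage effects can outweigh Nlrp6 genotype, so use sex-matched littermates from several cages.

The quickest bench test is to clarify leftover lysate from two high and two low samples, then rerun them in duplicate at 1 and 0.5 mg/ml, with and without a known spike. Look for duplicates within about 15%, agreement after dilution correction and 70 to 130% recovery. If cleanup or dilution removes the spread, rerun the full set that way. If those checks pass and the spread persists, you need fresh tissue.

Six mice per group will only reveal large effects, so use your observed variance to size the next cohort. Include an IL-18 ELISA, on explant supernatants if lysates remain noisy, since many other cytokines may be unchanged at baseline.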